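A chemist stopping a glutaraldehyde cross-linking reaction would naturally assume that more quencher works faster. Yet with lysine hydrochloride, the coloured product appears fastest at a middling concentration. A large excess slows it, probably because of the salt that comes along, although the final colour gives no hint of the delay.

Plant biologists meet something similar when they soak germinated gourd seeds in bacteria that deliver a gene-silencing construct. The density customary for leaves gives far fewer silenced seedlings than a thinner suspension does, possibly because it stresses the plants. In both crafts, the return on generosity rises and then falls.

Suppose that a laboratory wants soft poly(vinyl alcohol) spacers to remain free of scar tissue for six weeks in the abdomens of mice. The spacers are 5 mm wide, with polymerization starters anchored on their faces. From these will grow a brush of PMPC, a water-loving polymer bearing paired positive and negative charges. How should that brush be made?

Once again there is an amount to choose, and the largest may lie well past the peak. Chain length corresponds to the quencher dose or the bacterial density. Wetting, like the final colour, can reassure while concealing the cost. A laboratory that grows the longest chains could end up with heavily scarred spacers and blame the polymer itself.

No analogy supplies the best length. For this material, a micrometre coat wets perfectly but can provoke much more scarring than bare gel, probably because it is rough. Chains of about ten units stay smooth and can prevent encapsulation, though lengths in between remain untested.

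To get them, dissolve 50 mM sacrificial initiator with 500 mM monomer, so that many chains share the supply. Expect a water drop to sit almost as it did before. Verify the coat by its phosphorus, check that roughness has not risen, and compare scarring against bare spacers.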